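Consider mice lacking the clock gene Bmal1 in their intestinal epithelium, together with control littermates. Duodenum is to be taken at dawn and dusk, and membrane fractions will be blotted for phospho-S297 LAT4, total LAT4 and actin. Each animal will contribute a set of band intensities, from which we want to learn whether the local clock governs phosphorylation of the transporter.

Let T be the LAT4 originally present, p its phosphorylated fraction, and s the fraction surviving preparation. The total band scales with sT and the phospho band with spT. Thus (phospho-LAT4/actin)/(total LAT4/actin) tracks p, provided both forms survive equally. As s approaches zero, however, both bands sink into background and the ratio becomes meaningless.

Survival depends on protease exposure as well as time. Scraping shortens the time but probably raises exposure sharply, by breaking cells among digestive enzymes. It follows that those enzymes should be removed while the cells are whole.

Therefore, wash opened duodenum three times in calcium- and magnesium-free PBS. Because cell adhesion needs divalent cations, 30 minutes of rotation in 2 mM EDTA then loosens intact villi. Release them by inversion in fresh PBS, pellet at about 400 × g for five minutes, rinse, and lyse last. To protect both s and p, stay at 0–4°C with protease and phosphatase inhibitors.

Daily differences in p remain visible afterward. Since s has not been measured for either preparation, verify full-length LAT4 in a pilot.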